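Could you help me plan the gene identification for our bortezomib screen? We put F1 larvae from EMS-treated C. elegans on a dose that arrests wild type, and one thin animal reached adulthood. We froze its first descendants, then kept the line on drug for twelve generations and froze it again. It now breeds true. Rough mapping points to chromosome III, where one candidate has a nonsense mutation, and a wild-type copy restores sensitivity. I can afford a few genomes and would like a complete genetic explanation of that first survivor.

Spend your first two genomes on the earliest unbackcrossed stock and its parent. An F1 can pass selection because it is heterozygous for two recessive loss-of-function mutations in one complex or pathway, which is called nonallelic noncomplementation. If one suffices when homozygous, selection can fix it while a partner in an essential gene is purged. The resulting line would breed true and be rescued just as yours is.

1. Thaw the early stock and save DNA promptly. Without selection or linkage maintaining it, a partner whose homozygotes leave no offspring remains in 2/(2^n + 1) of fertile animals after n selfing generations, or about 6% after five. Use generation twelve only for comparison, and never reject a variant for being absent there.

2. Retain heterozygous as well as homozygous calls. Do not demand an allele fraction near 0.5, since the partner may already be declining. Include missense, nonsense, splice and frameshift changes, even in essential genes, and do not presume gain of function.

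3. Narrow the candidates by mapping, then knock down each by RNAi in wild type on bortezomib. Carry on after your known gene scores. Partial knockdown can expose an essential gene, but a negative result excludes nothing.

4. Recreate the nonsense allele in a clean background and test one and two copies. If heterozygotes survive as the founder did, you need no partner. If knockdown mimics the mutant, however, your rescue predicts a recessive allele whose heterozygotes will arrest.

5. In that event, compare candidate double heterozygotes with both single heterozygotes at the screening dose. Survival of only the double supports an interaction. Score many animals, because survivors may be scarce and sickly.

6. Keep lethal or sterile alleles over a balancer, and genotype each thaw.

The evidence for partner loss is slim and partly inferred, so let the rebuilt genotypes decide whether it happened here.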